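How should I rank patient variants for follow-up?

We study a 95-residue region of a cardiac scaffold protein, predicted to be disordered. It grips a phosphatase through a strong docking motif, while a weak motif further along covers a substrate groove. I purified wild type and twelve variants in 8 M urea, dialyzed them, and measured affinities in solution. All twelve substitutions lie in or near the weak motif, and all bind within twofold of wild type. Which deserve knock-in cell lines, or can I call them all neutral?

Hold off on ranking until you have remade the proteins without urea. A region with no predicted domain can still contain local structure that lets both motifs bind at once, and dialysis may not bring it back. The docking motif would keep binding regardless. If your wild type already barely covers the groove, a harmful variant will look neutral.

Lyse cold with lysozyme, and keep urea, guanidine and heat out of every step, including storage. Make a weak-motif deletion and a docking-dead control the same way.

Then repeat your affinity measurements and also titrate each protein against a fluorescent groove-specific probe, reading polarization. Measure the probe's Kd for that phosphatase batch. From total phosphatase P, probe L, fragment C and bound probe B, calculate free phosphatase R = Kd × B/(L − B), bound fragment X = P − B − R, and competition constant Kc = R × (C − X)/X.

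Wild-type Kc should approach its overall dissociation constant if the motifs cooperate well. Rank variants by how much they raise Kc. Evidence for lasting urea damage is narrow, so include your old wild type to see whether it applies here.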